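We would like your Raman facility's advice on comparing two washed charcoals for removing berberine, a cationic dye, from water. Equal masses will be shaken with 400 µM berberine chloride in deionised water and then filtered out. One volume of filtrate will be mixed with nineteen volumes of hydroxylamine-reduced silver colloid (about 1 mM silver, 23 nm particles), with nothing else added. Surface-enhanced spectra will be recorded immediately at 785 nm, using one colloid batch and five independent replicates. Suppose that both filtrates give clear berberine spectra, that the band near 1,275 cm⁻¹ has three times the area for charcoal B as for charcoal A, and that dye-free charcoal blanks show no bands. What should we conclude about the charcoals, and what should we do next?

The straightforward reading is that B leaves three times as much berberine and is the poorer adsorbent. This requires band area to rise proportionally with concentration, which depends on what the filtrate does to the colloid.

Charcoal-derived bands are excluded by the blanks, and one colloid batch with five replicates makes random variation an unlikely explanation. Leached salts could alter enhancement without giving bands, although washing reduces that risk. The larger difficulty is the dye itself.

Isolated 23 nm silver particles enhance weakly at 785 nm, so strong spectra come mainly from junctions in aggregates. Hydroxylamine-reduced colloid is known to be negatively charged, and no aggregating agent is added. The filtrate contributes at most 20 µM chloride, far too little to aggregate it by screening. Cationic berberine, by neutralising the surface, is therefore probably creating the junctions that report it.

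The available surface sets the scale. About 1 mM silver at this diameter gives roughly 2.5 nM particles, each with about 1,700 square nanometres of surface. At around one square nanometre per molecule, a monolayer takes approximately 4 µM dye. The mixture can contain up to 20 µM, so the possible range runs from sparse coverage to several times saturation.

Across that range, signal may climb steeply as aggregation starts, level off, and then fall if excess dye produces oversized clumps or restabilises the particles by reversing their charge. Immediate recording also makes the result depend on aggregation speed. The stronger spectrum could thus belong to the filtrate with less dye, and replicates would faithfully reproduce the inversion. Such a reversal is a risk, not an established result, but there is good reason to distrust proportionality.

The spectra show that both filtrates contain berberine, and they support neither a threefold difference nor a ranking. The next step is to measure the same filtrates by ultraviolet-visible absorbance near 345 nm, without silver, diluted into the range of berberine standards and read against the existing charcoal blanks. The charcoal leaving the lower concentration by that measurement is the better remover under these conditions.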